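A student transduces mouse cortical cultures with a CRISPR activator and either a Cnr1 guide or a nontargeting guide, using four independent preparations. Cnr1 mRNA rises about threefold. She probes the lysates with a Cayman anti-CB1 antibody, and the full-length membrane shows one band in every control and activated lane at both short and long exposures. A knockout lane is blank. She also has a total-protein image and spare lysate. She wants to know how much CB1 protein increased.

**Question 1. When can measuring the most prominent band give the wrong answer, and does that apply here?**

It can mislead when an antibody detects several bands that respond differently. With the Immunogenes anti-CB1 antibody, activating Cnr1 in cultured mouse neurons tends to raise a faint band near 45 kDa about two- to fivefold, while the dominant band near 33 kDa barely moves. Measuring the strongest band or the sum can then hide the increase. A knockout offers no protection, because it shows only that a band depends on the gene.

This student's antibody gives one band in both conditions, even at long exposure. There is no second band to choose wrongly or add in, so ordinary densitometry is right.

**Question 2. How should she calculate the increase?**

1. She runs a dilution series of the spare lysate and selects a load and exposure at which both control and activated signals are linear.
2. She measures the band with the same size of box in each lane and subtracts local background.
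3. She divides each value by that lane's total-protein signal.
4. She divides each normalized value by the mean normalized control value on the same blot.
5. She reports the mean fold change and its spread, counting each independent preparation as one replicate.

**Question 3. How should she interpret and support the result?**

She should check that protein moves in the same direction as mRNA, without requiring a matching threefold rise. A second antibody or a functional assay would strengthen the conclusion. Laboratories have had mixed results with CB1 band patterns, so the selective response may not occur everywhere, and she should inspect the whole lane on each repeat. For these samples, she can report the single band's fold change, along with its apparent mass, the antibody used and the uncropped image.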